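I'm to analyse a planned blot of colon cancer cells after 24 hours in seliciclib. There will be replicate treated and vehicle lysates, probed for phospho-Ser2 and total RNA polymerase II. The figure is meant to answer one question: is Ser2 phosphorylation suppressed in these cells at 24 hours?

Do I need an earlier harvest? I would if we were inferring gene regulation, since MCL1 mRNA falls and rebounds within a day in such cells while phosphoration at Ser2 stays low. But our claim concerns phosphorylation at 24 hours, and that is exactly what the blot measures, in the relevant cells. Nothing the transcripts did beforehand can undo that reading. I'll divide phospho-Ser2 by total polymerase, compare with vehicle across replicates and, if it is lower, report suppression at that time. One harvest will do.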